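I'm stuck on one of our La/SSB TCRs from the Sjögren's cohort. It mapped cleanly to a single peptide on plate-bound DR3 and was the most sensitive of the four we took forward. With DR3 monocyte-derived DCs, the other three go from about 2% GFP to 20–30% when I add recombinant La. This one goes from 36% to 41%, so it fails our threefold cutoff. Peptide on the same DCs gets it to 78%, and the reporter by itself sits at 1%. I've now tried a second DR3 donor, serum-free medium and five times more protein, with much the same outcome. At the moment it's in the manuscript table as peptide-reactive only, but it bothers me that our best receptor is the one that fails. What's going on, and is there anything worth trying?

Your DCs are probably presenting their own La, which only your most sensitive TCR detects. That would explain the jump from 1% to 36% and why extra protein adds little. Cross-reactivity with another DR3-bound self peptide is the main alternative.

1. Test unloaded and La-loaded DR3 DCs with anti-DR (L243, 10–20 µg/ml) or isotype, alongside DR3-negative DCs, to confirm DR3 dependence.
2. Try the same donor's monocytes or PBMCs, with and without La. These weaker presenters may lower the baseline enough to reveal a protein response.
3. To separate the explanations, knock down SSB in the DCs (knockout may be lethal), confirming by blot. Baseline should fall with peptide responses intact. Then add recombinant La.
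4. If knockdown fails, try DR3-expressing mouse APCs, provided the TCR ignores the corresponding mouse peptide.

Meanwhile, replace "peptide-reactive only" with "responds to unloaded DR3 DCs; protein response indeterminate". Threefold over 36% is impossible, and recognition of endogenous La could be your best result.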